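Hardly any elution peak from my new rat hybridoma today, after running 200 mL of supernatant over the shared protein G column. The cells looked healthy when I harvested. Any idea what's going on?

My first suspect is the isotype. Rat IgG2a binds protein G well, IgG2b and IgG1 less reliably, and IgM essentially not at all. Keep the flow-through, isotype the supernatant, and compare both by anti-rat Ig ELISA.

If the antibody flowed through, reload slowly at pH 7 or use an anti-rat kappa resin, assuming it's kappa. Protein L suits some clones, but protein A is generally poor for rat.

If neither sample has much, the clone may be secreting poorly, as healthy non-producers readily overgrow new hybridomas. Thaw an early vial, subclone and screen.

The shared column could also be worn out, especially if you used ordinary FBS, whose bovine IgG should give a peak itself. Test it with a known IgG and fresh glycine at pH 2.5 to 2.7, and replace it if that fails.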